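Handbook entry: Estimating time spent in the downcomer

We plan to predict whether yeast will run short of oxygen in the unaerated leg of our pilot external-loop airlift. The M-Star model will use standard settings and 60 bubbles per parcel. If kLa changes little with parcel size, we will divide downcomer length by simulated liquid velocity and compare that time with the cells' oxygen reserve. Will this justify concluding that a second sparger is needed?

No. Expect roughly double the residence time that individual tracking gives, despite similar kLa.

1. Set the third-law coupling exponent to 1. The default, 0.5, makes 60 bubbles push like eight, slowing circulation.
2. Keep parcels small, since larger ones then underestimate kLa.
3. Check velocity and kLa separately against individual tracking, because kLa hides the slowdown.
4. If an industrial version becomes unstable, use 0.9, though recovery may be incomplete.
5. Compare with measured circulation, since individual tracking can also miss reality. Decide on the sparger using the setting that matches.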